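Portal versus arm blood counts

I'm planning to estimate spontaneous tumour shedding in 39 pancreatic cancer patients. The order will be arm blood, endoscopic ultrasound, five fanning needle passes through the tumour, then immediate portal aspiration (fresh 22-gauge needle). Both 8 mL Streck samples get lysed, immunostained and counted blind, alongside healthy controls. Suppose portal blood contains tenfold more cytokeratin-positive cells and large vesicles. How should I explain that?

The pancreas drains into the portal vein, so material leaving a tumour reaches portal blood within seconds, before it is filtered by the liver and lungs or diluted in the general circulation. Portal counts can therefore be naturally higher than arm counts. However, the same route carries anything released by a needle. Five fanning passes tear tumour tissue and small vessels, and can release tumour cells, normal epithelial cells and membrane fragments that score as cytokeratin-positive cells or large vesicles.

Your arm sample is taken before that injury, and your portal sample immediately afterwards and directly downstream. For this to be negligible, the biopsy would have to add very little relative to spontaneous shedding. You cannot assume that: circulating tumour cells are rare, while a cubic millimetre of tissue contains very roughly a hundred thousand cells or more. Even allowing for dilution by portal flow, release from fresh needle tracks could contribute substantially, and it would raise only the portal count.

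You therefore could not interpret the tenfold difference as spontaneous shedding. It could reflect a natural portal gradient, biopsy-induced release or both, and this design cannot separate them. The fresh needle prevents carryover from the biopsy needle, but does nothing about material already in the vein. Blind counting, healthy controls and 39 patients do not remove a bias built into every pair.

Change the order so that portal blood is drawn before any tumour puncture, by a path that avoids the tumour, with arm blood taken at the same moment. Both samples will then share the sedation and endoscopy. If a second portal draw is safe and approved, taking one after biopsy in a subset would estimate the needle's contribution. If the order cannot change, report the result as post-biopsy portal counts versus pre-procedure peripheral counts, and make no claim about spontaneous shedding.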